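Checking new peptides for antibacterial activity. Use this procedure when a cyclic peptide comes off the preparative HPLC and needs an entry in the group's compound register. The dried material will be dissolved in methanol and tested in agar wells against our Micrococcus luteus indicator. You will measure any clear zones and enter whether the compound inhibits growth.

1. Dilute one stock to give 0.05, 0.5, 5, 50 and 100 µg per well, always in 50 µL. Heavy loading can hide activity: one cyclic peptide inhibits at a low dose but leaves no zone at ten times its best dose. Why, and how often others do so, is unknown.
2. Include triplicates and methanol alone, to check repeatability and solvent effects.
3. If zones shrink as dose rises, test intermediate doses to find both limits of activity.
4. Enter "no activity at these doses" only when the whole series is blank, since either extreme alone can miss an inhibitor.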